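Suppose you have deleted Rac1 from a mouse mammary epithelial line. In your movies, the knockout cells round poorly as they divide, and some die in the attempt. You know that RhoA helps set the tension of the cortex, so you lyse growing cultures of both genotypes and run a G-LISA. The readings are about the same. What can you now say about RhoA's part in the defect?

You can say very little, because each lysate averages the whole cell cycle. If a fraction f of cells has k times the usual activity, and the rest are normal, you read about 1 + f(k − 1). A doubling in a tenth of the cells gives 1.1, which is easily lost in noise. And Rac1 loss can raise RhoA specifically in G2, just before rounding.

So collect G2 cells. Give both genotypes about 9 µM RO-3306, a Cdk1 inhibitor, for 16–20 hours. Alongside them, grow vehicle-treated cultures and cultures held at G1/S by a double thymidine block, matching serum and density. Confirm enrichment by DNA content.

Lyse on ice as the block ends, since mutants may reach mitosis first once released. Equalize protein, then compare genotypes within each condition over at least three independent experiments. Blot those fractions for total RhoA and for phosphorylated and total myosin light chain.

Why keep all three conditions? The evidence for G2 is narrow, and your cells may differ in another phase.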